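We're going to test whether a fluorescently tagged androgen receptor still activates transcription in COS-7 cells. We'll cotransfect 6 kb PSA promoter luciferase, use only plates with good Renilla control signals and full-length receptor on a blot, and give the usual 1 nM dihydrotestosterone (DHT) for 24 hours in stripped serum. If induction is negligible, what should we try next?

Poor transfection would be most people's first thought, but your Renilla and blot requirements cover that. I'd look at letting one customary dose decide, since a functional system gives almost nothing below its threshold. Bacterial memory switches can miss a short pulse at the standard inducer dose yet record a stronger one, probably because their repressor shuts off faster.

Your dose could likewise be too low, and you might discard a good fusion. The promoter strongly affects the hormone requirement: even with untagged receptor and its high affinity, PSA can be nearly flat at 1 nM and strongly induced at 10 nM. Tandem-element reporters respond well at the lower dose.

Results elsewhere are mixed, so check before recloning. Run tagged and untagged receptor on both reporters with vehicle, 1 and 10 nM. If the fusion activates PSA at 10 nM and tandem elements at 1 nM, and untagged receptor is also nearly flat on PSA at 1 nM, the flat result probably reflects the promoter.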